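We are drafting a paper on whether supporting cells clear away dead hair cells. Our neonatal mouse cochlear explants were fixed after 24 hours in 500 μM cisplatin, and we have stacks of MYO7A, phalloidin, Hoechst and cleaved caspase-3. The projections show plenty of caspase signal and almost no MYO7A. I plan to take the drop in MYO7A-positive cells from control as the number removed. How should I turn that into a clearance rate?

First find out whether any hair cells were removed. Under these conditions, expect most to remain, with MYO7A too weak to see easily. Inhibited protein synthesis is the likely, though unproven, explanation. Your subtraction would count all those cells as cleared.

Reopen the full stacks and follow each phalloidin-labeled bundle or cuticular plate downward. An intact nucleus in the hair cell layer means the cell is present, with or without MYO7A. Tally caspase-positive or fragmented cells separately as dying. Only empty positions qualify as lost, and these should be expressed per 100 μm against matching control regions.

Next, reslice the stacks from the side. The caspase signal may well belong to supporting cells, which a projection superimposes on the hair cells above them.

To confirm, let a fresh set of treated explants recover without cisplatin for 24 hours. MYO7A should largely reappear with no change in structural counts. If the rows are complete, there is no clearance rate to calculate. Study removal with a time course near 100 μM, where hair cells really die.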